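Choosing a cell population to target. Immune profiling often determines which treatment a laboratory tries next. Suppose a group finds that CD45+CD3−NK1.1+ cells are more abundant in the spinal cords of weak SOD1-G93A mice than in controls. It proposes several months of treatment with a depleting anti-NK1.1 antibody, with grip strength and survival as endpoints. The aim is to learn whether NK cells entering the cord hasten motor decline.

The premise needs testing first. Microglia and CD45-high F4/80+ myeloid cells in such cords can themselves bear NK1.1, and microglial induction of Klrb1c suggests true expression. The enlarged population therefore proves neither NK nor other innate lymphoid accumulation, and the antibody might act on myeloid cells.

Because published findings conflict, check your own colony. Stain fresh cords, exclude CX3CR1+ and F4/80+ myeloid populations, and compare CD45-high CD3−NK1.1+NKp46+CD49b+ counts. Confirm any excess with NKp46 in sections. If depletion proceeds, track the myeloid compartments too, since a benefit alone would not implicate NK cells.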